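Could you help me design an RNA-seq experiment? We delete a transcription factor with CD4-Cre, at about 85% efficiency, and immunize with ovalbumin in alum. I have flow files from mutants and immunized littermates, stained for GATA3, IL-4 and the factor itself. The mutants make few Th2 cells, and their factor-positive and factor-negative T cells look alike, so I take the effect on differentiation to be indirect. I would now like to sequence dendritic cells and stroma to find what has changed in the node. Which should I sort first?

Hold off on both, because your data have not excluded the differentiating T cell as the place to look. Developing Th2 cells depend on IL-4 from one another. If 85% cannot provide it, the remainder may stall as well, and the populations will look alike even when the factor is required intrinsically.

1. Use your existing files to compare factor-positive cells in mutants with cells in the immunized littermates. If they are impaired, as your description suggests, their resemblance to deleted cells settles nothing. Genotype sorted cells too, since apparent escapers may have lost an allele or retained old protein.
2. Reconstitute irradiated CD45.1 hosts with equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow. Prepare control-only chimeras as well. The expected gene-sufficient fraction is 1 − md, where m is the mutant share and d is deletion efficiency. Yours would rise from 15% to 57.5%.
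3. Wait at least eight weeks, then immunize.
4. Gate live single CD4+ T cells, separate the donors, and exclude host cells. Keep the factor stain so that escapers do not dilute the mutant phenotype.
5. Measure GATA3+ IL-4+ frequency for each donor. Add the GATA3-high to GATA3-low ratio and IL-4 within each gate to distinguish differentiation from cytokine output.
6. Verify that control donor cells respond robustly against the control-only chimeras. If they do not, repeat with a smaller mutant share.
7. Compare donors within each mouse using a paired test.

If mutant cells stay impaired beside responding controls, the defect is intrinsic, and you should sequence the two donor T cell populations from those chimeras. If both respond normally, an environmental cause is probable and your survey of the node becomes reasonable. If both respond poorly, the question is still open.

The evidence for this escaper effect is limited, and IL-4 shortage is an inferred cause, so let your own chimeras choose the samples.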